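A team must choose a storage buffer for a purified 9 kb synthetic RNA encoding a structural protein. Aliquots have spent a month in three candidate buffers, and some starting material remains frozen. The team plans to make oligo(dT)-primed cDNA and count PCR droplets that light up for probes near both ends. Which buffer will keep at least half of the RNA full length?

Any region that reverse transcription misses makes an intact molecule look broken.

**Could the plan reject a good buffer?**

Yes. Oligo(dT) or hexamer cDNA can lose half the linkage or more at this length. Reverse transcribe inside the droplets, which can nearly match electrophoresis after Poisson correction.

**What should be compared?**

Compare linked copies as a share of all detected molecules. Linked copies per droplet equal ln[n/(ab)], where a, b and n are the 5′-negative, 3′-negative and double-negative fractions. The total is −ln(n).

**What must precede the decision?**

Validate on RNA of known integrity, since either workflow can undercount and labs disagree for unknown reasons.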